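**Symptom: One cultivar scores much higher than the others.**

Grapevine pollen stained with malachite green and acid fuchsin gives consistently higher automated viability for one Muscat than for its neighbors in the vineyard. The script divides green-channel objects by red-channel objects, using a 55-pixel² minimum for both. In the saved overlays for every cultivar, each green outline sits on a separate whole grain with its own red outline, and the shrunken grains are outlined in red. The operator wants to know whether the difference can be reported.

**Possible cause:** Using one minimum area for both channels is standard, but it can overcount when viable grains carry small beads of fuchsin-stained material. The beads appear in green alone and inflate the affected cultivar on every slide. The remedy in that case is to raise only the green minimum, to just short of the smallest viable grain.

**Diagnosis:** Counted beads would leave green outlines without red partners. Here every green outline belongs to a whole grain that is also in the total, so beads are not contributing. The shrunken grains are being captured as well.

**Action:** Keep 55 pixels² for both channels and finish the analysis normally.

1. Accumulate roughly 1,000 grains for each sample.
2. Total the counts across its images, then compute 100 × green total / red total.
3. Make the customary spot check against hand scoring for each cultivar.
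4. Compare cultivars using their replicate samples.

Report the Muscat's higher value as a difference in stainable pollen. Whether that pollen also germinates better is a separate question.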